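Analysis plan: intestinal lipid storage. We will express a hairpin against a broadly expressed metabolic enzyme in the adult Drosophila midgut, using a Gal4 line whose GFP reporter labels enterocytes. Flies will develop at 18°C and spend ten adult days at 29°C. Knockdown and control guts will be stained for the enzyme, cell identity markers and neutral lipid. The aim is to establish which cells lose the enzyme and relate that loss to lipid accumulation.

We will measure depletion in GFP-negative progenitors and enteroendocrine cells as well as enterocytes, because Gal4 activity too low for visible GFP can still drive RNAi. Ovarian cap cells lose protein under c587 despite lacking GFP, but our driver's reach is unknown.

Cells will be identified independently of Gal4. For each type, the fraction remaining will be background-subtracted knockdown intensity divided by background-subtracted intensity in the same type from temperature-matched controls. Unlabeled neighbors will not be assumed normal. Lipid changes will be attributed to all depleted types together, pending cell-specific rescue validated by staining.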